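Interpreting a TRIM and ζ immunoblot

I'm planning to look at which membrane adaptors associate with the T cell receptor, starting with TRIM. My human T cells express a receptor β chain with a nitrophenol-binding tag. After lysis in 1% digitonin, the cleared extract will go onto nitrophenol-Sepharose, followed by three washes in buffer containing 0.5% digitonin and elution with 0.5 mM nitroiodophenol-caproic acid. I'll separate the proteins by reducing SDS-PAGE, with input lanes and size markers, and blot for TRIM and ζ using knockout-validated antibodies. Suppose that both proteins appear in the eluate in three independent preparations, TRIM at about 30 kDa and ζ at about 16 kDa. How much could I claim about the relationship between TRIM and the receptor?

If TRIM were wrongly named a receptor partner despite good inputs, correct sizes and validated antibodies, the error would most likely lie in the capture step. Those checks establish the identity of the bands, but cannot show why the proteins were retained. TRIM might have stuck to the resin independently of the receptor, and could do so in all three preparations.

To explain a clear band, however, TRIM would have to stay bound through three detergent washes and then come off when 0.5 mM hapten was added. That mild elution competes for the tag's binding site and should release little nonspecifically adsorbed protein, unlike boiling the beads. Slow leaching could give a trace signal, but substantial recovery would require something like TRIM binding nitrophenol itself, which there is no particular reason to expect. Running untagged cells in parallel would test this directly, and would matter most if the band were barely detectable relative to input.

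A second unseen possibility is that TRIM and the receptor merely share a piece of incompletely dissolved membrane. Clearing a 1% digitonin extract and washing in 0.5% digitonin make this an unlikely main explanation, since these conditions generally yield discrete receptor complexes while preserving their subunit contacts. Recovery of ζ through a tag on β confirms that assembled receptor survived the procedure.

The result would support the claim that TRIM reproducibly co-purifies with the T cell receptor in digitonin extracts, most likely because it is physically associated with at least some receptor complexes. The bands at about 30 and 16 kDa fit the reduced monomers of TRIM and ζ. It would not establish direct binding to ζ or any other chain, that TRIM and ζ occupy the same individual complexes, or that TRIM is a stoichiometric subunit. Nor would it show whether the association occurs at the cell surface or affects signalling.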